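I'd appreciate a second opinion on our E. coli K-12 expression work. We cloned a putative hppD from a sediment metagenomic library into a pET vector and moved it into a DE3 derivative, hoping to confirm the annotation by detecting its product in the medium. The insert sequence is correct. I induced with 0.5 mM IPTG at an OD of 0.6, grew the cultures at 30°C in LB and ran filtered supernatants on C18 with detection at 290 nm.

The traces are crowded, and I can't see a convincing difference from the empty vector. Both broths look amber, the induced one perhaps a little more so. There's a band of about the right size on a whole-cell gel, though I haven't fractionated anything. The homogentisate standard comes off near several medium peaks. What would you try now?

My best bet is that LB is hiding a modest amount of homogentisate, some of which has already oxidised. HppD also depends on the host to turn tyrosine into its substrate, so supply may be limiting. I'd change the medium first.

1. Grow both strains in M9 glucose with about 1 mM tyrosine, a little iron (10 to 20 µM) and any supplements your strain needs. Include induced empty vector and uninoculated medium, plus a known hppD if you have one. Induce with 0.1 mM IPTG at 25°C and shake well, since the enzyme needs oxygen.

2. Sample at about 0, 4, 8 and 24 hours. Spin, acidify the supernatant straight away to pH 2 to 3 with formic acid, filter and keep it cold and dark. Leave the remaining culture shaking for another two days, because browning often lags. Take an extra sample at the first tint, as free homogentisate may be gone by the time the broth is dark.

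3. Start the HPLC run at 2 to 5% methanol in 0.1% formic acid and use a shallow gradient. Spike a portion of sample with standard to locate the peak, and compare UV spectra if you can. A spike carried through the whole preparation will reveal losses.

4. Run soluble and pellet fractions on a gel, since insoluble protein is the next likeliest problem and a whole-cell band won't show it. If it's mostly in the pellet, induce overnight at 16 to 18°C.

For a quick hint, make fresh supernatants alkaline with NaOH, alongside control broth spiked with standard. Stronger darkening than the empty vector suggests homogentisate, though it isn't specific.

If the protein is soluble but you still see nothing, assay fresh lysate with about 0.2 mM 4-hydroxyphenylpyruvate, 50 µM ferrous iron and 1 mM ascorbate near pH 7, which bypasses the host's substrate supply. Inhibition by nitisinone would support the annotation. If that also fails, use LC-MS to look for 4-hydroxymandelate, as its synthase is a close relative and easily misannotated.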